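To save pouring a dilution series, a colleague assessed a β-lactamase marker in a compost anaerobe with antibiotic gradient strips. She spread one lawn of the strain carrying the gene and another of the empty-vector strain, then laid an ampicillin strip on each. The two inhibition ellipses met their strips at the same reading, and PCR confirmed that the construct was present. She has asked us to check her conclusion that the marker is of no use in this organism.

The strips tested only ampicillin on agar. A gene that fails there can still protect against a related drug or in liquid, as ampR does in *Eubacterium limosum*. Before rejecting hers, she should compare both strains with carbenicillin and ampicillin, on plates and in broth, at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. Close spacing matters because the range where only the marked strain grows may span less than twofold. Meanwhile, her record should say that ampicillin strips showed no protection and that the other conditions are untested.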